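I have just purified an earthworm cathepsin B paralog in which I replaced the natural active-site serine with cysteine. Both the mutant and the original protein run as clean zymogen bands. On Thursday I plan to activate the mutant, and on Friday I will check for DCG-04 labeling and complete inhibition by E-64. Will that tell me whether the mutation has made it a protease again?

It could miss a rescue, because restored paralogs can resist E-64, escape labeling, and quickly digest themselves. Evidence is limited, so check yours with an activation time course. Treat mutant and parent identically with immobilized pepsin at pH 4, sampling within minutes. Add 10 µM pepstatin A, remove the beads, and measure Z-Phe-Arg-AMC cleavage immediately. Accept reproducible activity that rises with processing and concentration while the parent and a pepsin-only mock stay at background, even without normal inhibition or labeling. Confirm protein digestion in pepstatin, and check by gel that the processed parent survived.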